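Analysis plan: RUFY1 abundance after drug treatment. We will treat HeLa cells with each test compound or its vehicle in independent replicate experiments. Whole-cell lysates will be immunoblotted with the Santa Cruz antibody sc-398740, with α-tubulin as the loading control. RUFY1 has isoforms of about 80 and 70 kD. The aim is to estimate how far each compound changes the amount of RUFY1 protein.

Densitometry will be restricted to the 80 kD band. In HeLa lysates, sc-398740 detects the long isoform at that position, whereas its 70 kD band is non-specific and persists after RUFY1 knockdown. Although the lower band matches the short isoform in size, it will be neither reported as that isoform nor added to a total. Including a constant background would pull fold changes toward one and understate the effects of the compounds.

For each lane, we will draw a box around the upper band that stops clear of the lower one, subtract local background, and divide by the background-corrected α-tubulin signal. The effect in each replicate will be calculated from lanes on the same membrane:

Fold change = (80 kD / α-tubulin) in treated cells ÷ (80 kD / α-tubulin) in vehicle cells.

Because this leaves the short isoform unmeasured, figures and text will not use the term "total RUFY1." The outcome for each compound will be the 80 kD fold change, reported as "long-isoform RUFY1 relative to vehicle."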